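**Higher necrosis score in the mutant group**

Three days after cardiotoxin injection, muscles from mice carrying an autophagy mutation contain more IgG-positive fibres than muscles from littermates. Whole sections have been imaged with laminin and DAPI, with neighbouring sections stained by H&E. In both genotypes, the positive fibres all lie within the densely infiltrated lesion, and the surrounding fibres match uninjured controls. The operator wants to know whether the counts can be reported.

Report the counts as usual. IgG overstates death when a weakened sarcolemma lets it into surviving fibres, which appear as normal-looking positive fibres away from any infiltrate. Here, whole-section imaging places all uptake inside the infiltrated lesion, so conventional counting is adequate.

Set the threshold from each genotype's uninjured controls, count blind, and calculate 100 × IgG-positive fibres / all fibres for each mouse. Compare groups using animals as replicates. The higher score indicates more necrotic fibres present at day 3, whether through greater death or slower clearance.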